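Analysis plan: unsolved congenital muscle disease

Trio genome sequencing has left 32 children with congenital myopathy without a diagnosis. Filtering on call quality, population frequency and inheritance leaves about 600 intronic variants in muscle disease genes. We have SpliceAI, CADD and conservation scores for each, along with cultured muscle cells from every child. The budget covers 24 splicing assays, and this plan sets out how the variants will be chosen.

The central decision is to run two positional searches alongside general prediction, with no SpliceAI requirement. Variants that disable branchpoints may score modestly or zero, so lowering the cutoff cannot retrieve them all. CADD and conservation are unreliable backups because working branchpoints can be poorly conserved.

1. We will annotate all filtered variants with BPHunter, using both experimental and predicted branchpoints 3–100 nucleotides upstream of acceptors. Experimental maps alone could miss about half the relevant sites.

2. We will keep substitutions and deletions affecting the branchpoint or the two bases upstream on the transcribed strand, checking the full span of each deletion. A BPHunter score of at least 3 out of 10 is required.

3. Whole-motif deletions and changes at the branchpoint or −2 will rank highest. We will favor an intron's only branchpoint, then the two nearest the acceptor in introns with at most three. A full or relaxed consensus match, several supporting sources and little population variation will raise priority. Pyrimidine swaps at −2 will drop slightly, and conservation will count only as a bonus.

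4. We will separately flag new acceptor dinucleotides between the branchpoint and natural acceptor, even weak ones, because branchpoint overlap misses them.

5. We will provisionally reserve eight assays for branchpoints, four for new acceptors and twelve for general predictions, including pseudoexons. Segregation and phenotype fit may shift these numbers. The merged list will not be re-sorted by SpliceAI.

6. Before ordering primers, we will verify that the pipeline recovers published variants of both classes. This check will flatter sensitivity, since known variants shaped the score.

7. Assays will detect exon skipping and retention extending hundreds of nucleotides or across the intron.

We expect many negatives, and missplicing alone will not prove pathogenicity. Insertions are handled poorly, and distal or newly created branchpoints are not covered. The gain over permissive cutoffs or newer predictors is unquantified, so we will record whether those would have found each confirmed variant.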